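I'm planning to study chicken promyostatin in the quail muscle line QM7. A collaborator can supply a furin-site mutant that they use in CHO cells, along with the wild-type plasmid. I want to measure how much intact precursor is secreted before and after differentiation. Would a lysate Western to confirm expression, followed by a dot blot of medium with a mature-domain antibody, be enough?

No, because a dot blot adds precursor and product together, and CHO cells can't vouch for what QM7 does with the mutant. The precedent is human GDF15. Its R193A mutant yields more precursor and less mature protein in SW480, HCT116 and LoVo medium, yet Caco-2 still shows a mature-sized species. It isn't established that this extends to bird myostatin, so test your own cells.

Make C-terminally tagged versions of both plasmids and express them side by side in QM7 under the conditions you plan to measure. Run the conditioned media on a single reducing Western with an anti-tag antibody, which ignores the quail's own myostatin. Skip the lysate as evidence of a block: in those colorectal lines it looks nearly unprocessed even for wild-type GDF15.

If the mutant shares the wild type's mature-sized band, some of it is being cleaved. I'd first try checking the whole precursor, mature domain and all, for two arginines with two residues in between, though that only suggests where cutting might occur.

Use the dot blot as a precursor measurement if that band is negligible, and otherwise quantify the precursor band on the Western.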